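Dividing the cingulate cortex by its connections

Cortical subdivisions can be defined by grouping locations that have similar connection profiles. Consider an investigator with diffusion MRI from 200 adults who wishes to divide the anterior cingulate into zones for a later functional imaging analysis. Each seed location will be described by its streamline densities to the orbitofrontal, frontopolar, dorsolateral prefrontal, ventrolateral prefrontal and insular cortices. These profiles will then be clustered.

Clustering the raw profiles could merge distinct zones, because the insular and ventrolateral entries may be falsely near zero. Fibers bound for those targets intersect large anterior–posterior tracts that dominate local orientation estimates and capture streamlines. Rescaling the finished profiles cannot restore routes that were never traced, so any repair must precede tracking.

Begin with a conventional run. If lateral routes appear reliably, proceed to clustering. If they are sparse and the intervening orientations are chiefly anterior–posterior, delineate the deep frontal crossing on a template. Align the subjects' distributions, evaluate them on a few hundred shared directions, and obtain the across-subject standard deviation for each voxel–direction pair. Within the crossing, use corrected amplitude = original amplitude / standard deviation in each native space. This emphasizes minor orientations that are stable between people. Regenerate the profiles without altering the tracking settings.

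Insular and ventrolateral densities should rise most, although dorsolateral ones may rise too. Because evidence is limited and does not cover multi-tissue deconvolution, cluster both sets of profiles and report which boundaries depend on the correction.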